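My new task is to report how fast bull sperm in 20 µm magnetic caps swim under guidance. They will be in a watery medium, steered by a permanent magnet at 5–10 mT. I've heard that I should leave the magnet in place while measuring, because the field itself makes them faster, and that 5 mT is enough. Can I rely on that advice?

Most people would remove the magnet and film, but that would put my guided path speed about 40% too low. These cells go roughly 1.6 times as fast in the field, covering more distance per beat with no discernible change in beat rate.

The advice is dependable for my caps, medium and magnet, and 10 mT adds little over 5. Another bull or setup might respond differently, which I'd check on about ten swimmers with the field off, on and off. I'll run and measure mine at 5 mT.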